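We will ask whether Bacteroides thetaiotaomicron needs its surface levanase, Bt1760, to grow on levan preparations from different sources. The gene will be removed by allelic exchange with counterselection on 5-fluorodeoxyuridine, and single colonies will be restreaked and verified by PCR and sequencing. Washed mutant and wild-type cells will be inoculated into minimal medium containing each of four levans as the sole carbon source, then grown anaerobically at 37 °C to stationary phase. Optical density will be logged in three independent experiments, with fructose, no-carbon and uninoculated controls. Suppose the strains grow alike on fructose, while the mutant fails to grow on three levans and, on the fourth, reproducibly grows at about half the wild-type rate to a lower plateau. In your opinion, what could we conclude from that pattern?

Your optical density readings report biomass made from anything usable in the tube, so the question is who is growing on the fourth preparation, and on what. Normal growth on fructose argues against a general defect in the mutant, while the no-carbon and uninoculated controls cover carried-over nutrients and turbidity from the medium.

One possibility is that wild-type cells have contaminated the mutant, since even a few could multiply on levan. But they would also grow on the other three preparations, typically after a long lag and then at about the wild-type rate. To produce your pattern, they would have to enter only the fourth levan's cultures in three independent experiments, despite restreaking and verification, and then grow slowly and stop early. That is very unlikely.

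The more substantial issue is what the fourth preparation contains. Levans differ in chain length, branching and purity. Short fructo-oligosaccharides can be imported without surface cleavage and digested by the remaining fructosidases, while free sugars or other polysaccharides could also support growth. Even if the mutant could not touch long levan at all, such a fraction would give a lower plateau. A trace would not suffice, since reaching a third of the wild-type yield would take very roughly a third of the usable carbohydrate. That is plausible for a short-chain or crude preparation, although slow attack on the polymer by another enzyme is also possible.

You could conclude that Bt1760 is required for growth on three of the levans and for full growth on the fourth, which supports real but partial Bt1760-independent growth. The likeliest explanation is a fraction that needs no surface cleavage, and the pattern alone does not establish a second surface levanase. To identify that fraction, compare the carbohydrate size profile before and after mutant growth, and retest the preparation after removing its low-molecular-weight material.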